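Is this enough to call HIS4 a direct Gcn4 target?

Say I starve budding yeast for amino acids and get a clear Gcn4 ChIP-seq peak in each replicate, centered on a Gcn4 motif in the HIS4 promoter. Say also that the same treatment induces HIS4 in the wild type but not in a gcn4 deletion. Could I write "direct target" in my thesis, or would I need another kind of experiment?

Go ahead and write "direct target". You would have the factor on its own recognition motif in the promoter, together with a response that requires the factor, all under one condition. That is the standard evidence, and it is good evidence.

Where this sort of analysis goes wrong is in reading meaning into an empty track. Even high-resolution ChIP can fail to register many occupied sites. If HIS4 depended on Gcn4 and had a nearby motif but no peak, you would keep it as a candidate and check other ChIP datasets. If known targets were persistently absent as well, you would footprint or mutate the motif before saying "indirect". Since your promoter has a peak, none of that comes into play.

For the thesis figure, show the replicate tracks with their input control, mark the motif under the summit, and put the induction data for both strains alongside. Give the starvation conditions in the legend. Then make the assignment without adding another assay.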